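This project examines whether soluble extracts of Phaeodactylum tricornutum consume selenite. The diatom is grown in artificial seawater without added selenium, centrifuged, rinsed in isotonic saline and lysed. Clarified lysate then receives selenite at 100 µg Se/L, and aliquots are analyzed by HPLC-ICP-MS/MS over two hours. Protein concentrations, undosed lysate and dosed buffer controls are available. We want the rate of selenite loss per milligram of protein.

**Sample preparation.** The ordinary saline rinse will be retained. Three centrifugal washes with 25 mM phosphate are warranted when intact cells have grown in selenite, because some can remain on their surfaces and later pass for intracellular selenium. In this design, selenite is first added after lysis. The harvested cells carry no dose to wash off, and all the added selenite belongs in the measurement.

**Quantification.** We will calibrate the selenite peak with matrix-matched standards and check it by standard addition. Undosed lysate will establish the background, and dosed buffer will reveal any loss that occurs without cell material.

**Calculation.** For each lysate, we will fit concentration against time over the initial linear interval. We will subtract the buffer loss rate from the lysate loss rate, multiply by reaction volume and divide by protein mass.

**Reporting.** We will give the mean and confidence interval across independently grown cultures. The result will be described as selenite loss, since disappearance alone does not identify the products.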